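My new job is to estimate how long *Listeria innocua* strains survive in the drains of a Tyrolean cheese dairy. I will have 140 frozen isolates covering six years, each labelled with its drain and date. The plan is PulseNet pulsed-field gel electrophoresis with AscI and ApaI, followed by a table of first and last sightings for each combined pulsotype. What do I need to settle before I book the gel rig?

I need a rule for isolates with only one profile. Some Austrian dairy *L. innocua*, including abundant types that recur for years, give good AscI patterns and nothing usable with ApaI. If they dominate these drains, demanding both profiles could cost me about three quarters of the collection, including the longest residents.

So I will count ApaI failures by AscI type and by run before dropping anything. If they track a type, my bet is on a trait of the strain. To check, I will digest fresh, well-washed plugs of a few failing isolates with each enzyme, beside a control that ApaI cuts. A failed control means fixing my procedure and repeating. If everything cuts, I will use fresh plugs and both enzymes.

If only the suspects fail ApaI again, my first move will be to type the collection by AscI and mark them "ApaI non-typeable". That mark cannot link two isolates, since different sequence types share it. I will calculate survival spans with and without them, and every good AscI pattern stays in my main table.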